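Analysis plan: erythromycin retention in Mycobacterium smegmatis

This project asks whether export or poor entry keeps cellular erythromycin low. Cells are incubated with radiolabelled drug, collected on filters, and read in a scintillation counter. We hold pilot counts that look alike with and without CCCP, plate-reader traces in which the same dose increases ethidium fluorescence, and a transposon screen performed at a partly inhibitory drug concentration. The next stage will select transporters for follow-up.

Conventionally, flat drug counts beside a working ethidium control would be taken to exclude proton-driven pumps. That inference is unsafe with any detector, because the dye's response does not establish that CCCP blocks export of another substrate. We will match cell density and timing between assays and report any remaining null as "no detectable CCCP effect."

1. We will select screen hits across families, including proton-driven ones, and confirm that knockdown sensitizes cells.
2. Each candidate will undergo 18–24 hours of inducible CRISPR interference, alongside a non-targeting guide and same-family transporters that were not hits.
3. Half of each culture will then be fixed for one hour in paraformaldehyde, using 2% for ethidium and 4% for drug measurements. The latter comes from mass spectrometry practice and needs checking on filters.
4. Fixation passes if CCCP raises ethidium only in live cells and a known wall defect raises it in both preparations.
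5. We will start with 20 µM drug for four hours and two cold washes. After subtracting blanks, A = filter counts / (initial medium counts × optical density).
6. The primary outcome is R = A(depleted) / A(undepleted), compared across biological replicates. Live and fixed cells get separate ratios because fixation shifts the baseline. R above one only in live cells suggests efflux. Elevation in both suggests a permeability defect, possibly with efflux too.
7. Calcein AM will provide an independent permeability check and should be unchanged for a selective pump.
8. We will restore a guide-resistant gene with its operon partner, alongside a similarly expressed transport-inactive mutant. Only the active version should lower counts. Growth is unsuitable here because inactive protein can partly restore it.

Agreement will support efflux without proving direct transport. Redundant pumps can mask knockdowns, and failed controls or metabolism-dependent uptake or breakdown make the fixed comparison unreliable. Evidence for CCCP false negatives is narrow, and their frequency is unknown.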